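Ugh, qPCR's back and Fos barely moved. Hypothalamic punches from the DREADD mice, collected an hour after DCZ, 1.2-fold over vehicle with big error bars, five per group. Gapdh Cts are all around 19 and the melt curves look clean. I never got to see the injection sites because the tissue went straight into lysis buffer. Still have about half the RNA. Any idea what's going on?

My best bet is dilution: DREADD neurons are a small fraction of a punch, so even strong induction can vanish in the bulk signal. Assuming this is hM3Dq, an hour is reasonable, and your Gapdh and melt curves argue against a technical failure.

1. The signal is diluted. A tenfold rise in cells supplying 2% of baseline Fos gives only about 1.2-fold overall. Use smaller, fluorescence-guided punches.
2. Some injections or punches missed, which would also explain the scatter. Next time, image the neighbouring slices before lysis.
3. Injection stress raised Fos in both groups. Habituate to handling and saline injections for several days, and collect at a consistent time.
4. The dose fell short. Check the preparation against the usual 0.1 mg/kg i.p.

Use the remaining RNA to measure the DREADD or reporter transcript, a marker of your target nucleus, and Egr1. Treat with DNase and include no-RT controls, since AAV genomes also amplify.

Then plot Fos against transgene for each mouse. Low transgene with a good regional marker suggests poor expression, while low levels of both suggest a missed punch. If Fos tracks transgene only after DCZ, activation probably worked.

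If expression is good and Fos stays flat, perfuse three or four mice per group at 90 minutes and count Fos in reporter-positive cells. That checks placement and activation together. If yours is a Gs DREADD, stain for pCREB too, since Gs can raise it without detectable Fos, at least in AgRP neurons.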